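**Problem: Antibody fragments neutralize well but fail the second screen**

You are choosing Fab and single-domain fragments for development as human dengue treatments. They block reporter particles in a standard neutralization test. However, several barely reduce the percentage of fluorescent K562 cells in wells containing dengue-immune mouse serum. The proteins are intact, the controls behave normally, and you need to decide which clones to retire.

**Likely cause:** The fragments may be losing to antibodies in that particular serum. People produce a different mix of specificities, so these clones could still be useful. Neutralization tests omit this competition and compare poorly across epitopes.

**Fix:** Change the serum before retiring anything.

1. Source sera from several people who recovered from one dengue infection, of a serotype different from your reporter's.
2. Determine, donor by donor, the dilution giving the most infected cells.
3. Mix particles with that dilution for 30–45 minutes, add titrated fragment for a similar interval, then add cells. Read at 48 hours.
4. Express infection as a fraction of that donor's serum-only value.
5. Take clones forward to protection tests with those same sera, and eliminate on those outcomes. Keep mouse serum as an extra, tougher ranking test.

**Caution:** Halving infection at 1,000 ng/mL is a tentative benchmark for whole Fc-silenced IgG. Fragments differ in mass, valency and half-life, so compare molar concentrations and set your own threshold against protection. Passing with human serum does not establish benefit in patients.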